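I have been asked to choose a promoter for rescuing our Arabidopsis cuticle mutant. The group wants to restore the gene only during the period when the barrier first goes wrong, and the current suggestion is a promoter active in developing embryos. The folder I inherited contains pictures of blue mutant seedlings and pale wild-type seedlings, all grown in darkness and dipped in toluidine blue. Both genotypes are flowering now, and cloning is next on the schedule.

My choice depends on when the barrier fails, and these pictures cannot tell me. Seedlings like these can come from embryos that keep dye out perfectly well. I could spend months making transformants on a mistaken premise.

So I will first test embryos. I will date flowers and stain successive wild-type ages to find when embryos fill the seed and resist dye but have not dried. Going earlier to save time would defeat the purpose, as normal permeability only begins to drop around mid torpedo. The mutant must reach the same stage too.

I will dissect plenty of each genotype, load undamaged embryos into baskets, give them one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, and rinse five times in tap water. Even staining in only about half could reflect a real defect if wild type stays clear.

Leaky embryos would justify trying the embryonic promoter. Normal ones would make me include a promoter active after germination. I would then test both, since the dye shows when leakage appears without proving when the gene acts.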